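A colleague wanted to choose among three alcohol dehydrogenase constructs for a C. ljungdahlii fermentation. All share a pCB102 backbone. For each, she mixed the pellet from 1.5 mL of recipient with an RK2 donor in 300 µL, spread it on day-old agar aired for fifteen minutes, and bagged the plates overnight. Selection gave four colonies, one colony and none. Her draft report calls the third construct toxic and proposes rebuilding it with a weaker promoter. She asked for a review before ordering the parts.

Transconjugant counts depend strongly on how wet the mating was and how many recipients went in. Even good matings convert only a couple of cells per million, so at this scale a harmless construct could easily give zero. Fifteen minutes of airing leaves the agar beneath wet, and bagging preserves that moisture. Properly dried agar probably helps by absorbing liquid and holding cells together. These counts cannot establish toxicity.

Before rebuilding, she should repeat the matings in triplicate alongside the empty vector. She needs rich, nonselective plates aged for two weeks, or dried unsealed and inverted at 37 °C for one to two days, then made anaerobic. Each should receive the cells from 40 mL of recipient at OD600 0.2–0.3 and 40 mL of washed donor, in about 100 µL altogether. The spread should dry completely during 12–20 hours of unbagged anaerobic incubation at 37 °C.

She can then embed the cells in selective agarose and compare transconjugants per recipient. Support for drying is limited, so a fresh-plate control is worthwhile. Toxicity becomes plausible if the third construct still fails while the empty vector transfers well.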